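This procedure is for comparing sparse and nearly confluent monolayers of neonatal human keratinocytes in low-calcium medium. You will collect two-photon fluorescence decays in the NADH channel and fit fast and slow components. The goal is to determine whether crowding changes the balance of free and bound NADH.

Mean lifetime in these cells depends on excitation, increasing from approximately 1 to 1.5 ns across 725–810 nm despite good fits.

1. Image each field at 725, 750, 780 and 810 nm, matching power, pulse width and counts to isolate wavelength.
2. Repeat 725 nm to catch photodamage.
3. Run fibroblasts in identical buffer, because a keratinocyte-only increase flags interference.
4. Try one wavelength within 720–750 nm, before the increase starts, for both densities.
5. Since that setting's metabolic accuracy is unverified, record ratios as apparent and confirm density effects through oxygen uptake.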